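This method is for measuring stimulus-induced gene expression in opened segments of mouse ileum cultured overnight. The usual harvest is to lift out the segment and discard the medium, but explants can shed villi into that medium. After 18 hours with the TLR4 agonist poly-γ-glutamic acid (γ-PGA), IFN-β mRNA rises in the shed villi, with no clear rise in the remaining wall or Peyer's patches. Harvesting only the segment therefore makes a real response look like no response.

The responding cells probably sit in the villi and leave with them. It is also possible that detachment itself favors the response by exposing the villus interior to the agonist.

Collect the shed villi and the remaining segment as separate RNA samples. One way to try recovering the villi is to rinse the segment and well gently with cold PBS, combine the rinses with the medium, and spin at 500 × g for 5 minutes at 4 °C. Confirm by microscopy that these settings pellet the villi. Lyse the pellet immediately, and homogenize the segment in its own tube. Compare pellet RNA yield and integrity between groups, in case treatment alters shedding or survival.

Villi from patch-bearing segments respond more strongly to γ-PGA than those from patch-free segments, although both respond. When setting up, cut 1-cm distal segments, sort them by whether they bear a patch, and pair treated and control segments of the same type within each mouse. For each fraction and segment type, calculate ΔCq = Cq(target) − Cq(reference), then fold change = 2^−(treated ΔCq − control ΔCq).

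The villus-only pattern holds for IFN-β mRNA in BALB/c distal ileum after 18 hours with γ-PGA. It does not hold early in murine norovirus infection of explants, when IFN-β mRNA rises in both villi and patches, and more in the patches. There, harvesting the patch-bearing tissue captures the strongest responder. Receptor staining does not tell you which fraction to keep: patches are rich in TLR4-positive cells, yet show no clear response to γ-PGA at 18 hours.

For other stimuli, transcripts, culture times, gut regions or species, keep the shed material anyway, since it costs only a spin and an extra extraction. Before switching to a segment-only harvest, compare both fractions at about 4 hours and at your usual endpoint. The segment alone will do at a time when it shows the response as well as the shed material does.

By default, match segments for patches and assay the shed villi and remaining tissue separately before calling an explant unresponsive.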